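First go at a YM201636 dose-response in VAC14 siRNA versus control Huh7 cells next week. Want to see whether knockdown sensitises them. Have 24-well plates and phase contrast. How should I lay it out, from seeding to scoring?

I'd run one plate per experiment, with two siRNAs, six doses and duplicate wells, and score the percentage of vacuolated cells. Sensitisation should show at low doses, so avoid spending wells on saturation.

- On day 0, reverse transfect about 25,000 cells per well in 500 µL, using 10 nM siRNA and 1 µL RNAiMAX. Put non-targeting control in rows A and C, and VAC14 in B and D. Seed a parallel plate for a knockdown blot or qPCR.
- On day 1, change the medium. Aim for 50 to 70% confluence at treatment, since crowded cells are hard to score.
- On day 3, photograph the wells and harvest the knockdown samples. Wash every assay well gently at least three times with warm complete medium, since leftover transfection reagent can precipitate YM201636 and lower the dissolved dose. Replace the medium with 0, 30, 100, 200, 400 or 1,000 nM YM201636, one dose per column. Dilute 1,000-fold DMSO stocks into fresh, warm medium so every well gets 0.1% DMSO.
- After two hours, check for precipitate and photograph five preset fields per well at 20x, in dosing order. Repeat at four hours if the response is weak.
- Score at least 100 cells per well with filenames blinded. Fix your rule beforehand, such as three or more clear vacuoles per cell, and tally rounded cells separately.

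Huh7 cells carry lipid droplets, which are usually smaller and more refractile than vacuoles, so learn the difference from your vehicle and top dose wells. A quick trial on untransfected cells this week would also check the range. Shift it down if 100 nM is already maximal, or extend to 3 µM if the top dose is weak.

Run three independent experiments, fit each curve with its own baseline, and compare paired log EC50 values. A consistently lower EC50 after knockdown supports sensitisation, which you should confirm with a second VAC14 siRNA.

VAC14 loss can cause vacuoles by itself. If that leaves little room for an increase, treat at 48 hours or measure vacuolated area per cell in Fiji.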